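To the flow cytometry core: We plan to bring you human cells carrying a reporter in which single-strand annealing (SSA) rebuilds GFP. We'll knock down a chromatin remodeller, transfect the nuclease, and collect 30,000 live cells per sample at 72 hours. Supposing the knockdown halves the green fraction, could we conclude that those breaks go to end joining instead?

Reply: Your count asks two things of a cell, that it repair the gene and that it express it in time. A test with a second demand gives the same zero whichever demand goes unmet. Rats tested on a rotating rod after spinal injury must be willing as well as able, and scoring refusals as falls understates their ability.

A repaired but dark cell would likewise make you underestimate SSA, and perhaps report a pathway switch that never occurred. Yeast chromatin mutants can carry the SSA product yet fail their reporter's growth test, for unknown reasons. Whether your cells do something similar needs checking.

Absence of colour alone shows neither failed SSA nor end joining. Let us sort single dark cells, then sequence the reporter in the resulting clones. Many may be uncut, so aim for at least 10–20 with altered reporters per condition, and call end joining only where you see its junction. Also harvest unsorted cells at several times, including beyond 72 hours, and measure both cutting and SSA product by qPCR to see whether repair is simply late.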